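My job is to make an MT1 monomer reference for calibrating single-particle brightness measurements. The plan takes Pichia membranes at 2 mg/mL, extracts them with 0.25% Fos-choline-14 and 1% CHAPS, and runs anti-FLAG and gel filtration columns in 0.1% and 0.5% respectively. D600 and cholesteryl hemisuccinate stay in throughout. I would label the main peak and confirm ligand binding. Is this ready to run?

The mild component outweighs the dispersing one four- to fivefold, yet the product is defined by its size. Mild detergents can leave membrane proteins grouped together, probably with lipid that never fully dissolved. Such groups may be uniform and functional, so neither a tidy peak nor an activity test exposes them.

That much CHAPS gives MT1 oligomers or aggregates. I could label those, see binding, and adopt their brightness as the value for one receptor. Every later count would then come out too low.

I'll rewrite the buffers first. CHAPS goes down to 0.1% throughout, which preserves binding even though it is about a fifth of its critical micelle concentration. Fos-choline-14 provides the micelles, and stays at 0.25% for extraction and 0.1% for both columns, so that it is never the lesser detergent by weight. I can't say whether the ratio or the absolute CHAPS level matters more, but this recipe lowers both. I'll collect the monomer fractions and check their particle size by negative-stain electron microscopy before labelling them.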